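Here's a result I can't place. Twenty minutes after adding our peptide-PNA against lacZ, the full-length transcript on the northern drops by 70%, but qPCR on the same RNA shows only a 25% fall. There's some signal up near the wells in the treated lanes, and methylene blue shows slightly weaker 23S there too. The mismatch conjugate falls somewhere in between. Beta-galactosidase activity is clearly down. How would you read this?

I suspect the northern exaggerates the knockdown because carried-over cationic conjugate is trapping RNA near the wells. That would also explain the weaker 23S and some of the mismatch effect. Beta-galactosidase can fall regardless, since PNA blocks translation without requiring mRNA decay.

Add conjugate to untreated cells at lysis, extract and see whether the pattern reappears. Also treat your existing RNA with SDS and proteinase K, re-extract and rerun it. If the wells clear and both bands recover, add that step routinely. Hot formamide lysis can shift rRNA bands after Tat-PNA treatment despite column cleanup, so if you use it, compare mild lysozyme lysis on a split culture with the same cleanup.

If the gap persists, qPCR is probably counting decay fragments, so compare 5′ and 3′ amplicons. Weak 23S regardless of extraction would suggest toxicity, which viable counts can check. Before calling the effect specific, confirm that activity per OD falls further than with the mismatch.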